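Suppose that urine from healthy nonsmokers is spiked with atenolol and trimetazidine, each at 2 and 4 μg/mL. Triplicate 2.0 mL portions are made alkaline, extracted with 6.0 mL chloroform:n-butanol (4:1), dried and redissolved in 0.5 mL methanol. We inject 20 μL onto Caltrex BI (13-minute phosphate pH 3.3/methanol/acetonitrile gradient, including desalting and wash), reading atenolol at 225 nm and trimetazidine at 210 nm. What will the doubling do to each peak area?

The main thing that could spoil proportionality is urine background, since many natural constituents absorb at 225 nm and especially at 210 nm. Anything eluting under a drug would add a fixed area that doesn't double with the spike. A background equal to 10% of the lower drug signal would give a ratio of 1.91, and it would need to reach 25% to pull that down to 1.8. Your alkaline extraction leaves urate, hippurate and most other ionised or very polar material in the water, and the gradient separates the remainder further. Caffeine and some bases will extract, but they would have to coincide with a drug peak to matter. Substantial overlap is unlikely, and an unspiked portion of the same urine would reveal it.

Incomplete recovery is also worth considering, particularly for the fairly polar atenolol. However, at fixed pH and solvent ratio, partitioning removes the same fraction at both levels, and 4 to 8 μg is far too little to saturate the solvent. Even with full recovery, your fourfold concentration gives 8 and 16 μg/mL, or 160 and 320 ng per injection. Those amounts should be readily measurable without overloading an analytical column or the detector.

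You should therefore see each peak area approximately double between 2 and 4 μg/mL, for both atenolol at 225 nm and trimetazidine at 210 nm. Their absolute areas will differ because their absorptivities and recoveries differ, but each ratio should be close to two.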